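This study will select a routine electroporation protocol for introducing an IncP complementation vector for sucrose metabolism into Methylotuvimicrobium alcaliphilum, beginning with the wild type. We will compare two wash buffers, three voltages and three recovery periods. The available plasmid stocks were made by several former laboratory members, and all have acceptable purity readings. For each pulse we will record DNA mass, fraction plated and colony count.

**DNA eligibility.** Only plasmid from a documented Dam⁺ Dcm⁺ host will enter the comparison. Stocks from JM110, INV110, BL21 or unknown hosts will first be remade in TOP10. Purity readings do not reveal methylation, and DNA without Dcm marks, or without both marks, can leave every condition at zero. One preparation will serve throughout. Because support for this rule is limited, a separate check will pair it with an equal mass of unmethylated plasmid.

**Controls.** Each session will include cells without DNA and a known replicating vector from the same host. Success with that vector alone will prompt inspection of our construct and its preparation.

**Outcome.** Conditions will be ranked over three independent trials by colonies / (micrograms of DNA × fraction plated), with transformants verified by PCR. Antibiotic-free recovery periods will bracket an overnight incubation.

**Contingency.** If eligible IncP DNA establishes poorly, we will evaluate a recipient cured of its native plasmid before changing delivery method. Curing can improve conjugation roughly a hundredfold, but any gain for electroporation remains to be measured.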